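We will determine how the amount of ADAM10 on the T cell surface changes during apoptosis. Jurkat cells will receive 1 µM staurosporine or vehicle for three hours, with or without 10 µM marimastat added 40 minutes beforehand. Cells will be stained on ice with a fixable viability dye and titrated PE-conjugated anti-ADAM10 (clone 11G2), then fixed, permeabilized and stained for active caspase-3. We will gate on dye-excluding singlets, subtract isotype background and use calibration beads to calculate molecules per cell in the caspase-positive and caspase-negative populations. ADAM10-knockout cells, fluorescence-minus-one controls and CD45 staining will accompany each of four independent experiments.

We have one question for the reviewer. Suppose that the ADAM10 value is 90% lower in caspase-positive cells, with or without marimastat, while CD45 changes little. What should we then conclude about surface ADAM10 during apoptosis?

The beads convert fluorescence into bound antibody per cell. Reading that as ADAM10 molecules assumes that 11G2 recognizes the protein equally well on living and apoptotic cells, and the conclusion rests on that assumption.

Several other concerns are well covered. Staining on ice before permeabilization, together with dye exclusion, confines the signal to the surface. The knockout establishes specificity, and the fluorescence controls address background and spillover. Apoptotic cells shrink and release membrane, but indiscriminate loss could hardly remove 90% of ADAM10 while sparing CD45. The lack of a marimastat effect argues against metalloprotease shedding, although it leaves internalization and selective release in vesicles possible.

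None of these controls shows that the epitope remains accessible. Apoptosis exposes phosphatidylserine and reorganizes the membrane, while ADAM10 is a conformationally flexible enzyme regulated by lipids and tetraspanin partners. A change in its shape, orientation or associations could hide a single epitope while the protein remains at the surface, perhaps even in an activated state. Such masking would be expected to occur in caspase-positive cells, spare CD45 and resist marimastat, which is exactly the proposed result. Knockout cells cannot reveal it, and four replicates would simply reproduce it.

I cannot say with confidence whether removal or masking is more likely, but I am confident that this design cannot distinguish them. The difference matters, because one reading suggests that dying cells lose the protease, while the other allows it to go on cleaving surface substrates.

The authors should conclude that surface binding of 11G2 falls by 90% during apoptosis, probably independently of metalloprotease activity. Before claiming that the amount of ADAM10 falls, they should biotinylate the surface of sorted, intact apoptotic and nonapoptotic cells and examine the captured protein on a denaturing blot with an antibody to the cytoplasmic tail. A comparable fall in mature ADAM10 would support real loss, whereas a preserved band would point to masking.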